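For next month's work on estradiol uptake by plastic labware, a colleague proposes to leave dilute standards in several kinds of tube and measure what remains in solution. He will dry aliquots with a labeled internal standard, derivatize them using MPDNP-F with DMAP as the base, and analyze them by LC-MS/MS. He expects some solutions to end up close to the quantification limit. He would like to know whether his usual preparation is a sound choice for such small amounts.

Seeing DMAP in a trace estradiol method is a good reason to look at which reagent it accompanies. When it replaces carbonate buffer in a sulfonylation, about a third of the signal goes with dansyl chloride, and more than half goes with pyridine-3-sulfonyl chloride. A labeled internal standard keeps the calculated concentrations right but cannot stop weak samples from slipping below the quantification limit. In those reactions, quinuclidine in acetonitrile avoids inorganic salts while retaining about the buffer's response.

This proposal involves neither sulfonyl chloride. MPDNP-F is an activated aryl fluoride, and the ranking of the two organic bases is reversed for it. DMAP takes its reaction with estradiol nearly to completion and produces a little more signal than quinuclidine. Since he expects some very weak solutions, that small advantage is in his favor.

He should prepare the calibrators and tube samples in the same way, quantify them from their internal standard ratios, and compare the estradiol remaining in each kind of tube. The preparation is approved with DMAP unchanged.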